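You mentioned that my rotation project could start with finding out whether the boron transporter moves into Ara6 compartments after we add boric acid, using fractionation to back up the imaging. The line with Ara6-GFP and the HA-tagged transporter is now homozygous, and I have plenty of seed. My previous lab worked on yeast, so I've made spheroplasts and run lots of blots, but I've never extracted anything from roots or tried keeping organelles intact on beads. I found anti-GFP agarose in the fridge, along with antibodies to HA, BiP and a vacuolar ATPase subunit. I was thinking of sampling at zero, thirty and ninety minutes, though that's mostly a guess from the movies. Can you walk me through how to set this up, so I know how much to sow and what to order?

I'd capture intact endosomes and blot for HA. Order small, nonporous anti-GFP magnetic beads (agarose pores exclude organelles), a magnet, GFP antibody and protease inhibitors.

Allow 0.5 to 1 g of roots per sample, roughly five to ten densely sown vertical plates grown for two weeks on low boron (3 µM). Treat with 100 µM boric acid, adding a sixty-minute sample.

Grind fresh roots gently on ice in 50 mM HEPES pH 7.5, 250 mM sucrose, 50 mM KCl, 1 mM EDTA and inhibitors, without detergent. Clear twice at 1,000 × g for ten minutes, bind the supernatant for an hour cold, wash four times and elute in sample buffer at 37 °C, since boiling aggregates transporters.

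Pilot one timepoint alongside an HA-only control, looking for GFP enrichment over BiP and V-ATPase. Then compare HA/GFP ratios across times.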